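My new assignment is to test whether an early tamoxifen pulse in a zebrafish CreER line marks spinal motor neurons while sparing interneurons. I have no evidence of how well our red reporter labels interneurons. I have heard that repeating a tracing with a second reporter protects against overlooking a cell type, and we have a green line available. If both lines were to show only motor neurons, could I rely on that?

I could rely on it only if at least one line is able to display tagged interneurons. Two reporters that both show them poorly would agree and tell me nothing.

Without that check, a mixed population can look pure in every animal. In the mouse olfactory bulb, TRE-tdTomato-sypGFP makes early-born neurons look almost exclusively accessory, whereas ROSA26-TRE-mGFP reveals main bulb projections under the same induction. There the remedy works. Our fish lines may have no such weakness, but a change of color alone guarantees nothing.

I will first cross each reporter to a driver known to recombine in spinal interneurons, and look for clear cell bodies and axons at the age I intend to score. Then I will run both reporters with our own driver, matching tamoxifen concentration, stage and exposure time. I will read them together, as each could favor different cells.

Interneurons in either line will mean that the pulse captures them. I will call them spared only if they stay dark in a line that passed the control, so the control crosses go in first.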